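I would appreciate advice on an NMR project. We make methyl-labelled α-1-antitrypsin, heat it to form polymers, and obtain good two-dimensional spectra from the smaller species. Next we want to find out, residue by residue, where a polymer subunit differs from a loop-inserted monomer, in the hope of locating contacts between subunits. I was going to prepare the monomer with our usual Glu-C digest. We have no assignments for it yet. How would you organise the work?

Make your comparison monomer with chymotrypsin, and use Glu-C to supply the assignment sample.

Glu-C gives good yields because antitrypsin does not trap it, but it cuts at P5–P4. With four residues missing from the inserted strand, two clusters of methyls around the base of sheet A move by up to about 0.3 ppm. They would look just like the contacts you hope to find, and neither high thermal stability nor a similar crystal structure would exclude the problem. Chymotrypsin cuts at P1–P1′ and preserves the whole strand.

1. Set aside a generous amount of labelled protein. Much will become covalent complex, although you can recover enough free cleaved monomer for a two-dimensional spectrum. Run a pilot, as enzyme activity varies.
2. Combine one mole of bovine chymotrypsin per 1.5 moles of antitrypsin and leave overnight at 37 °C.
3. Stop the reaction with an inhibitor cocktail covering serine proteases.
4. Elute from an anion exchanger with 0–1 M NaCl in 20 mM Tris, pH 8.0. Use SDS-PAGE to exclude complex and uncut monomer, and verify the cut by mass spectrometry.
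5. Record this product and the polymer in identical buffer at 328 K, which both tolerate and which sharpens the polymer's peaks.
6. Assign the plentiful Glu-C product near 321 K, where deuteration is unnecessary. Transfer assignments to the other spectra, taking peaks within 0.05 ppm in ¹H first and allowing bigger moves only when structurally sensible.
7. Map Δδ = √[ΔδH² + (ΔδC/4)²] for the polymer against each monomer, using spectra acquired under matched conditions. Watch valines 145, 173, 311 and 321. Differences seen only against the Glu-C product reflect its short strand.

Expect a very close match to the chymotrypsin product. That expectation is best supported for small, mostly circular, heat-induced polymers. It would establish your subunit's conformation while giving only indirect information about the linkage.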